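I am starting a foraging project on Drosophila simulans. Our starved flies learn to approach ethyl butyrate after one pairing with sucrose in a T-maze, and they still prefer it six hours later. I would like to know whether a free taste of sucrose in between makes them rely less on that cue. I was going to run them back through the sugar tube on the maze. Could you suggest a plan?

Serve that taste in agar vials like those you starve them in, with no added odor. In D. melanogaster, sucrose there weakens learned approach, whereas sucrose in maze tubes, or with a novel odor, leaves it intact. Vials work even after vial training, so changing context is not the explanation.

Three hours after training, give five minutes in vials lined with dried sucrose paper, using plain paper for controls. Return both groups to sugar-free agar and test at six hours. The evidence comes from one laboratory and may not transfer to simulans, so run melanogaster alongside.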